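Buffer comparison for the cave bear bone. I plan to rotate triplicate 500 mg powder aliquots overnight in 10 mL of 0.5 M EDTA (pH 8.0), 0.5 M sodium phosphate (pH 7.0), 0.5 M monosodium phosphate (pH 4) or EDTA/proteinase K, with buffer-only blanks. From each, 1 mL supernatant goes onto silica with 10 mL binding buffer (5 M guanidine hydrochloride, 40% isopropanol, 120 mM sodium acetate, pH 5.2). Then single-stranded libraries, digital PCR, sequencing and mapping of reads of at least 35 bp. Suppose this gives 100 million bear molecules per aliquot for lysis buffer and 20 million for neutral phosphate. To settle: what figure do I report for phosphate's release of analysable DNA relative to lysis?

The counts reflect both release and purification, so the ratio measures release only if silica recovers the fragments similarly from both buffers. Could phosphate spoil binding? Each supernatant is diluted elevenfold, leaving about 45 mM phosphate or EDTA in roughly 4.5 M guanidine, 36% isopropanol and 110 mM acetate. Both the neutral phosphate and the EDTA will raise the pH somewhat, but the mixtures should stay mildly acidic, which suits silica binding. Any remaining differences would mostly affect the very shortest fragments, and the 35 bp cutoff excludes those. A fivefold gap would require phosphate to lose 80% of the analysable DNA recovered from lysis buffer, which is implausible under these conditions.

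Powder mass, sampled fraction (1 mL of 10) and library method are the same, so they cancel. The ratio is 20 million divided by 100 million, or 0.20.

I will report that neutral phosphate releases about 20% as much analysable bear DNA (at least 35 bp) as EDTA/proteinase K lysis, with the spread across triplicates.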